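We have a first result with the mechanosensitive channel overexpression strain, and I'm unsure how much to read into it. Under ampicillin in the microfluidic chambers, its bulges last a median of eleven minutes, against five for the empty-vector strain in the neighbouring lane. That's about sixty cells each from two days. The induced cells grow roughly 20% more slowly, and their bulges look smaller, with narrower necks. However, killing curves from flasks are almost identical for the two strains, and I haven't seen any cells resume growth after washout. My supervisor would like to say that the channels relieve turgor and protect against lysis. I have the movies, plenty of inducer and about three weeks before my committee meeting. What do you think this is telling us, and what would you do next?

It suggests longer-lived bulges, but neither improved survival nor turgor relief. My best bet is slower growth, which slows β-lactam damage and could explain the narrower necks and smaller, longer-lived bulges.

Check your movies for detachment first, though. Flow can detach bulges, which stop growing and persist, and narrower necks might break more easily. Look for gaps or independent movement, then compare detached fractions, and lifetimes with and without those bulges.

Spend two weeks on an inducer titration, alongside empty-vector cells slowed by 20% with α-methylglucoside (in glucose medium) or low-dose chloramphenicol. Use three days, swap lanes and follow washout for several hours. Add a non-conducting channel mutant if one is available, since it best controls for expression burden.

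Meanwhile, plot lifetime against each cell's prior growth rate and neck width, including bulges that never burst. A delay that persists in attached bulges at matched growth would support a channel effect. For now, tell the committee that overexpression roughly doubles bulge lifetime under flow without detectably improving survival.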